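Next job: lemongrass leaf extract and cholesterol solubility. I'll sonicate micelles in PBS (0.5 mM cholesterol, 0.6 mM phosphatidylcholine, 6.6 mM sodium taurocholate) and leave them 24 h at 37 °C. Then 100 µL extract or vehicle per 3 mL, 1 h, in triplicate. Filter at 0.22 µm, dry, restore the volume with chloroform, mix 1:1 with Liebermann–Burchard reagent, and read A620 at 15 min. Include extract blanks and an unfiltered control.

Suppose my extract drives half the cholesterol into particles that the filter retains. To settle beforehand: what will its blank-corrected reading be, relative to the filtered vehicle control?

The blank-corrected reading should be about half that of the filtered vehicle control.

The filter passes mixed micelles, which are far smaller than 0.22 µm, and retains the cholesterol driven into larger particles. Drying and restoring the original volume preserves the filtrate concentration. Both arms get the same 100 µL addition and the same 1:1 dilution with reagent, so those factors cancel. If essentially all the control cholesterol passes, the filtrates will contain roughly 0.48 and 0.24 mM. These are modest concentrations for the Liebermann–Burchard reaction, where colour should be proportional to cholesterol at a fixed reading time.

Could the leaf extract contribute enough colour to hide the drop? Chlorophyll absorbs in this region, and plant sterols react with the reagent. However, the extract is diluted about 31-fold, and an extract blank carried through the same filtration, drying and colour reaction subtracts its contribution. Any remaining mismatch should be small beside a twofold change in cholesterol. Taurocholate and phosphatidylcholine are added equally to both arms and give little of the blue-green colour compared with cholesterol.

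The unfiltered control will show how much cholesterol filtration removes without extract, while the filtered vehicle remains the denominator. Dry the samples completely and stagger reagent additions so that each is read at 15 minutes.

The expected ratio is about 0.5, to be reported as a roughly 50% reduction in micellar cholesterol solubility.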